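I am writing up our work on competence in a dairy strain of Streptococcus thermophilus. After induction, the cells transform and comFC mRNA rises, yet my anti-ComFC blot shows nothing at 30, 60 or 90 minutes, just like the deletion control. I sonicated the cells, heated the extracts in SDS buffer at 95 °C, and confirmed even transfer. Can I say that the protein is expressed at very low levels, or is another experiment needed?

Every extract you loaded was heated. ComFC is membrane-associated, and boiling can erase its band despite its small, globular fold. Support for this is limited, so check your homologue before claiming low expression. Sonicate induced wild-type and deletion cells cold, with protease inhibitors, and mix with reducing SDS buffer. On one gel, compare equal aliquots given 10–15 minutes at room temperature or 5 minutes at 95 °C. A wild-type-specific band appearing only without heat makes your earlier result a false negative. If both stay blank, try unboiled membranes and write "not detected."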